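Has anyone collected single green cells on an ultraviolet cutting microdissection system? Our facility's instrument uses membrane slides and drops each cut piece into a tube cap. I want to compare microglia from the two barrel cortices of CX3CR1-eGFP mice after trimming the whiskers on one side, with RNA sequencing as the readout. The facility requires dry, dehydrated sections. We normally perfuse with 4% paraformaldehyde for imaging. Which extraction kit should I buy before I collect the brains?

An ordinary low-input column kit will do, provided you change the perfusion. Even moderate fixation reduces RNA recovery and integrity, and you do not need it to see bright eGFP. Simply freezing the brain fresh tends to leave the cells dim, though. Both problems arise in the tissue before it meets any laser, so they apply to your instrument too.

Use sucrose on unfixed tissue. Run 20 ml of phosphate-buffered saline (PBS) through the mouse, follow with 20 ml of 20% sucrose in PBS, and leave the brain in chilled 30% sucrose in PBS until morning. Freeze in isopentane held at −40 °C and section at 8 µm. Give the slides a minute each in 70%, 95%, 100% and 100% ethanol, two five-minute changes of xylene, and an hour or more of vacuum drying. The microglia should still be identifiable, and an RNA integrity number above 8 is realistic.

This rests on one laboratory's experience with glass slides and infrared capture. Membranes can add background fluorescence, so try one of yours, checking solvent compatibility, visibility when dry and RNA quality after cutting.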